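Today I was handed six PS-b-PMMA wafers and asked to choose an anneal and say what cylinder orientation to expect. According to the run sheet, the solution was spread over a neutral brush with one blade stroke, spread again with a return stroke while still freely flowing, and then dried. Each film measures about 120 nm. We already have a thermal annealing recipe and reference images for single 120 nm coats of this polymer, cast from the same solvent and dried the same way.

Two strokes make me ask whether I have two layers. If one coat had dried and survived beneath another, I would hesitate to use our reference images. Such layers apparently begin ordering on their own before they can mix, and the resulting orientation may remain after lengthy heating. I would then start from the behavior of each thin layer and work out how they meet.

However, the return stroke went through liquid that was still flowing. It redistributed a single wet film, which then dried once. No solid lower coat ever existed, so there is no internal boundary on either side of which domains could develop separately. The thickness that matters is the full 120 nm.

I will use our established anneal and predict the orientation shown in the 120 nm references. I see no reason to prepare half-thickness films or a series of timed quenches. After heating, I will do our usual SEM check on one wafer and log the batch as single coats.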